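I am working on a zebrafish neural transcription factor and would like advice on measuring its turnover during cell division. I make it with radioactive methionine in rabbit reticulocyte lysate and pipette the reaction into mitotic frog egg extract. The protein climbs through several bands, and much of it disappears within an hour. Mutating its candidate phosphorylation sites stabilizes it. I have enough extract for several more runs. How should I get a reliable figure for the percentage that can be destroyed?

First find out whether the translation step is affecting that percentage. Reticulocyte kinases may phosphorylate your factor before the assay begins. If moderate phosphorylation triggers destruction while heavy phosphorylation protects, those molecules reach safety sooner, and direct addition gives too low a figure.

Divide your next translation. Leave one part untreated, and incubate another with alkaline phosphatase on agarose for 30 minutes at 37°C, using enough beads to collapse the protein to its fastest band. Soluble enzyme would follow the substrate into the extract and disturb it. Give a third part plain beads to control for warming and adsorption.

Spin each through a desalting column (about 6 kDa cutoff, in 20 mM Tris-HCl, pH 7.5) to remove beads and free label. Matching radioactivity and lysate fraction, add 2 µL to 18 µL of one extract at 25°C. Sample for an hour, dividing the summed bands by their starting total.

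Later arrival at the top band and more complete loss after treatment indicate the bias. It is documented for just one muscle factor, so drop the treatment if your preparations agree.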